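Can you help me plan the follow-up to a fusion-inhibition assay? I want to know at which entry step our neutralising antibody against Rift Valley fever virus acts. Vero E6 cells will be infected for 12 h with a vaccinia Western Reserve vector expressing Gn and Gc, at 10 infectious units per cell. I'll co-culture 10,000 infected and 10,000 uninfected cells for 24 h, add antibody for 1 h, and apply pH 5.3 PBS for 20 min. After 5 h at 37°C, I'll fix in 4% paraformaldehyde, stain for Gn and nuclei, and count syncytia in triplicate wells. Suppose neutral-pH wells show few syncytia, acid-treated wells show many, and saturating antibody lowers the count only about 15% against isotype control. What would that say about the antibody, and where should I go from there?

This assay mimics the endosome at the cell surface: acid triggers any suitable fusion protein on the plasma membrane, and neighbouring cells merge. It reports on Gn/Gc only if they are the sole acid-triggered fusion machinery present, and here they are not. Vaccinia Western Reserve has its own entry-fusion complex, and cells late in infection form syncytia after brief exposure to low pH. At 10 infectious units per cell and 36 hours of infection, your cells will carry plenty of surface virions able to do this. The quiet neutral-pH wells don't distinguish the two routes, because both need acid. Nor does Gn staining, since infected cells express Gn whichever protein fused them.

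The 15% reduction therefore says very little about your antibody. It could be blocking Gn/Gc fusion completely against a large vaccinia background, or barely blocking it at all. You should not conclude that it acts at attachment or some other step before fusion.

First, run the same protocol with Western Reserve lacking the insert, at matched dose and timing, with and without acid. I would expect many syncytia in the acid-treated wells. Subtracting that background would be unreliable because syncytia merge and counts saturate, so move Gn/Gc into a system that doesn't fuse cells, such as plasmid transfection or a replication-defective adenovirus. Confirm surface expression and that fusion requires both Gn/Gc and acid. Then titrate the antibody against isotype, scoring the fraction of nuclei in syncytia or a split-luciferase signal.

Alongside that, use single-round particles to test whether the antibody reduces binding to cells at 4°C, and whether it still neutralises when added after binding but before warming. Reduced binding would point to attachment. Preserved binding, neutralisation after attachment and inhibition in the vaccinia-free assay would together point to fusion.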